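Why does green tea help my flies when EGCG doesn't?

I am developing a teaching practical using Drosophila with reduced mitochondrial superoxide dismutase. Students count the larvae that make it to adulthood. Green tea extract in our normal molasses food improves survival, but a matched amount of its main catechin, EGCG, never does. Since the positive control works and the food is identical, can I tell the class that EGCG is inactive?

Accepted answer: Not yet. Does your food contain Tegosept, otherwise called nipagin? It can be toxic to mitochondria, which are already compromised in your flies. If the EGCG preparation adds a little harm of its own, the two could wipe out its benefit while tea still helps. Identical food cannot control for that interaction.

If so, have the class prepare fresh food with and without Tegosept, each with nothing added, EGCG or tea at the current doses. Put mutants and healthy flies on every version, with five or more vials of 25 first instars apiece. Record microbial growth, and watch for supplements lowering healthy survival.

Students should find EGCG's survival advantage over the unsupplemented group on each food. The advantage without Tegosept minus the advantage with it estimates masking. Error bars must come from vials.

An advantage on preservative-free food means EGCG is active there. Otherwise, explore purity, dose, absorption and combinations. Tell them that the precedent is one fly mutant and the mechanism is unproven, so either outcome is possible.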